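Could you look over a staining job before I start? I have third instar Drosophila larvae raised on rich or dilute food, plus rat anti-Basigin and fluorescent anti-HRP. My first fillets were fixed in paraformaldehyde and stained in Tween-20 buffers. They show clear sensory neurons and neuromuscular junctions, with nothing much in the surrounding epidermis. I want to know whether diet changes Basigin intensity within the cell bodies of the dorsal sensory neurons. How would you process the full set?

Keep fixing first. That order causes trouble when the question concerns the epidermis, where Basigin can go undetected despite bright neurons and junctions. For that purpose, you would put the primary on live fillets for 15 minutes before fixation. You are measuring neuronal cell bodies, which stain well conventionally. Live labeling would also miss any Basigin inside them.

Here is how I would run it.

1. Dissect stage-matched larvae from both diets in the same session, alternating between groups so that waiting times are similar.
2. Fix the fillets in 4% paraformaldehyde for 18 minutes at room temperature on a gentle shaker.
3. Wash out the fixative, then permeabilize and block in your Tween-20 buffers. Keep the concentration that already works, or start at 0.3%. Leave out Triton X-100, because this rat antibody is reported to need Tween-20.
4. Incubate with anti-Basigin at the dilution and for the time you used before, drawing on one antibody mix for both diets. Leave the primary off a few fillets from each group.
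5. Wash, then add the anti-rat secondary and your fluorescent anti-HRP in well-separated channels.
6. Wash again in Tween-20 buffer and mount everything in the same medium.
7. Choose confocal settings that do not saturate the brightest cell bodies, and hold them constant. Image the same identified neurons in the same segments.

For the measurement, hide the diet labels and outline each cell body in the anti-HRP channel. Record mean Basigin intensity inside the outline, and subtract the corresponding background from the no-primary fillets. Average the neurons within each larva so that the animal is your unit of comparison, and repeat with independently raised batches. You can then report the difference between diets, with its uncertainty, as a result about sensory neuron cell bodies.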